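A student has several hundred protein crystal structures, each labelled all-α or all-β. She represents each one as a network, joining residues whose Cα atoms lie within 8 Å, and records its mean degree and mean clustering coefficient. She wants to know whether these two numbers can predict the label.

**1. Why does the usual 8 Å cutoff fall short?**
It closes triangles in helices and sheets alike, so the classes overlap.

**2. What should she try before rejecting the measures?**
She should sweep 5.0–8.5 Å, finely below 6 Å, keeping chain neighbours. She fits a logistic regression on both averages at each cutoff, chooses using training proteins and tests on held-out families.

**3. Where should separation appear?**
It should appear near 5.5 Å, probably because mainly helices form triangles there. By 5.0 Å it collapses, as little beyond the backbone remains.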